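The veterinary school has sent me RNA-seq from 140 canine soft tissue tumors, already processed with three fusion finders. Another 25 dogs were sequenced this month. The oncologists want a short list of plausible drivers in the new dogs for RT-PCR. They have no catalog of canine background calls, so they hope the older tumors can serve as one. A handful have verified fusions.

What should count as having seen a pair before? If one finder's word is enough, its repeated misalignments could push a real driver over my cutoff. With few established canine fusions to rescue, I might never notice.

So I'll build a table of dog, sample, unordered pair and finder, using one gene annotation and preserving junction details. A pair scores in a dog only when at least two finders report it in the same sample. That rule applies to all 165 dogs before any recurrence filtering.

For each new candidate, I'll divide the older dogs that score by 140 and reject values over 10%, after asking whether any true driver could approach that. Separate tallies for each finder will show when one cries wolf, in which case I'll judge the pair on the other two. I'll also remove probable read-throughs (same strand, under 200 kb) and pairs for which no finder has four reads.

These settings come from human tumors and are unproven here. I'll hold out each verified dog, run it without exemptions and note any step that loses its fusion.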